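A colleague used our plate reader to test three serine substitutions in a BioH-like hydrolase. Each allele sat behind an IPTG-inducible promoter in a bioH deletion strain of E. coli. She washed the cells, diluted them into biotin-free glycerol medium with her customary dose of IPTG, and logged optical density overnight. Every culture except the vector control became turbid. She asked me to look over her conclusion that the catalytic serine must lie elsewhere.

These curves cannot yet exclude any of the three. Turbidity shows only that the cells met their minute biotin requirement, and a large amount of badly damaged hydrolase may be enough for that. Changing from agar to wells, or using a different promoter, does not alter this.

She should rerun the plate with zero IPTG, starting from washed, uninduced precultures and including 0.1 U/mL avidin to capture stray biotin. Parallel wells should contain IPTG, and a third set should contain biotin without avidin. If the wild type thrives on promoter leakage while the vector stays flat, the zero-IPTG wells decide the matter. Otherwise she should use the smallest dose that separates those controls.

An allele whose growth depends on extra IPTG is severely impaired, which fits loss of the nucleophile. Should all three still grow uninduced, she can try a lower-copy plasmid and recheck the wild type before moving to other serines. Any candidate then needs purification and an enzyme dilution series, since instability also slows growth.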